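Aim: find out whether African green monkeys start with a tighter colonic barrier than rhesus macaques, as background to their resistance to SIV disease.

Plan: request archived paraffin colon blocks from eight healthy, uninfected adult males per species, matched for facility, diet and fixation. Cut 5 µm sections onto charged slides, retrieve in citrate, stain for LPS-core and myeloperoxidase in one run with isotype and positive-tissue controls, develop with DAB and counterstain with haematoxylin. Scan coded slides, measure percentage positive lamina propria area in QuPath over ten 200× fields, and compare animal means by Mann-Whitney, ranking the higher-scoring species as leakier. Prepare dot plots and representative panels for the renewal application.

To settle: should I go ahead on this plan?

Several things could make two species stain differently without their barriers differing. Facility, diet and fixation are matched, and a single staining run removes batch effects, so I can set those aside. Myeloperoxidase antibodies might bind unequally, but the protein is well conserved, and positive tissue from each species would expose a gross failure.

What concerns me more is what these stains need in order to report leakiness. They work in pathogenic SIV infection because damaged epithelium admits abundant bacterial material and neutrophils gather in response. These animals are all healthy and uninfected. So what sets the signal when there is no damage? It depends on how much LPS phagocytes take up, how long they keep it, and how many myeloperoxidase-positive cells normally occupy the mucosa. Comparing infected with healthy rhesus holds the species constant, but I have no grounds to assume that green monkeys share the rhesus baseline.

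Indeed, their resistance to disease could involve handling microbial products differently. If they retain LPS harmlessly in the mucosa, with more phagocytes on hand, both stains could be high beneath an intact epithelium. The plan would call that leakier, and more animals would only make the wrong label more convincing.

I wouldn't go ahead with that ranking. I'd request the blocks but base the comparison on claudin-3 staining, measuring damaged length over total epithelial length in three or four stretches per animal. I'd also stain a distant lymph node, such as the axillary, for LPS. Breaks together with distant spread would support a leakier barrier, whereas colonic staining alone would not.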